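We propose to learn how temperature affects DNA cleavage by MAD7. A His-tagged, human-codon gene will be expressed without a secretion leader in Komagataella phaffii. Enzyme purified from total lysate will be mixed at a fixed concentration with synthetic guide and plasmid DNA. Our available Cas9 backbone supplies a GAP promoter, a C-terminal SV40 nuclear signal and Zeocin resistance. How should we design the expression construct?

The familiar concern with this host is unwanted glycosylation, but a protein without a leader avoids the secretory pathway.

I also considered the reuse of a targeting signal on a different protein, which can leave an active enzyme separated from its substrate. That is one untested explanation, toxic nuclear excess being another, for why MAD7 edits this yeast's genome so poorly with SV40, and can do over tenfold better with the native Set7 signal. For genome editing I would request a joint screen of signals and coding sequences, particularly as host recoding can abolish editing.

However, that loss requires the substrate to lie behind the nuclear envelope. Here enzyme and DNA meet in a tube, at concentrations that the authors set. Import may well be poor, but it cannot change the temperature curve. They should put MAD7 into the existing backbone, leave SV40 in place, and proceed to purification.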